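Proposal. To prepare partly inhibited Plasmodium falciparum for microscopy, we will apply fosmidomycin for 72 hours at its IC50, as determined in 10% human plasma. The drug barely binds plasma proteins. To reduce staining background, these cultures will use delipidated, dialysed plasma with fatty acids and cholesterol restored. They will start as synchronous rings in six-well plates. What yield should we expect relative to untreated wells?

Review. Altering plasma usually raises concern about the free drug concentration, but with so little protein binding that should hardly move.

My concern is that you inhibit the making of a product while changing its outside supply. A second source keeps an outcome going when the first is impaired, so a dose calibrated with that source present can bite harder once it dwindles. Glycobiologists meet something similar when cells deprived of a supposedly essential chaperone still display a little of the sugar that depends on it, probably because a related chaperone fills in.

Your parasites fill in for blocked isoprenoid synthesis by phosphorylating prenols from the medium. Fatty acids and cholesterol cannot replace these, and untreated wells will give no warning because they don't need them. Expect well under half the control yield, and images of more severe inhibition than you intended.

As little as 10% plasma blunts fosmidomycin, probably through geranylgeraniol, and removing its lipids cuts the IC50 about threefold. That is only a planning figure, so titrate in the imaging medium itself. Centre twofold steps on one third of your present value, span sixteenfold either way, and take the dose from that curve. Please describe the condition as reduced salvage, since some persists in both delipidated plasma and lipid-rich albumin medium.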